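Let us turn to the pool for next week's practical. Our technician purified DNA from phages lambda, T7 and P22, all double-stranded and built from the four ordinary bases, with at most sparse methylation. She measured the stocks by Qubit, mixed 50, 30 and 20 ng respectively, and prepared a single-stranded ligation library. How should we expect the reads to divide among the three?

You should expect about 50%, 30% and 20%, which is simply each mass over the total.

When would I distrust that answer? I would if a member carried glucosylated, hydroxymethylated cytosines, as T4 does. Qubit apparently reads such DNA about threefold low, and although multiple displacement amplification loses it badly, ligation retains it reasonably well. It then collects roughly two to three and a half times its intended share. But our three genomes have ordinary bases, so we take the Qubit values as they stand and apply no correction.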